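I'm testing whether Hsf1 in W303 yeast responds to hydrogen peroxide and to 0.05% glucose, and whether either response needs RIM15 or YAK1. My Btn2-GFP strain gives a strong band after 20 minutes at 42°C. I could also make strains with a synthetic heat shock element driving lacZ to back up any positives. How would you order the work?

The usual order is to screen with one reporter and confirm with another, but that could lose both responses. Despite strong heat induction, Btn2-GFP can miss peroxide, and the lacZ construct can miss starvation.

Build both in every background. First try each against both stresses in wild type, varying dose and duration, and calculate treated signal over matched mock. Score your deletions with whichever responds reproducibly to that stress, without demanding agreement. Verify Hsf1 involvement by mutating that promoter's heat shock elements. Reports conflict on these blind spots, so check them in W303.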